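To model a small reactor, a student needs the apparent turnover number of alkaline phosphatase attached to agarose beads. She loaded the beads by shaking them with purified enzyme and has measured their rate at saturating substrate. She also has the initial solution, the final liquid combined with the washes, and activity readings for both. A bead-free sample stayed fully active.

Turnover number is rate divided by moles bound. However, missing activity equals activity removed by binding plus activity destroyed in solution. Shaken beads can cause that destruction even when a bead-free sample is stable. If the two losses are equal, counting both as binding doubles the denominator and halves the answer.

Inactive dissolved enzyme still registers as protein. Therefore, measure total protein initially (P₀) and in the final liquid (P₁), blanking against buffer shaken with beads. Provided nothing precipitates, moles bound equal (P₀ − P₁)/M, where M is molar mass. In consistent units, **apparent turnover number = rate × M/(P₀ − P₁)**.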